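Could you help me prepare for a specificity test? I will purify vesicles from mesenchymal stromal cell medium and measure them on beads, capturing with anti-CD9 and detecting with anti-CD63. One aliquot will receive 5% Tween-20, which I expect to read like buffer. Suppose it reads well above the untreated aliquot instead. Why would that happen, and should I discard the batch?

Keep the batch for now. Your assay detects any object with both markers accessible, so a rise does not show that the signal is nonspecific.

Tween-20 can increase two-marker signal, although this is known only from limited work on a plasma vesicle standard with CD81 and CD63. The reason is unsettled. It might create fragments that carry both markers, or it might uncover epitopes. For your culture vesicles and antibodies, the same effect is a possibility to test.

First match detergent across samples, blanks and calibrators, and see whether the rise survives blank subtraction. Divide one preparation into untreated, Tween-20 (1%, 5% and 15%) and cooled sonication (5 and 20 minutes) aliquots, and run equal inputs in replicate. Extended sonication can bring the signal near background, but it may damage epitopes. Wherever the reading approaches the blank, therefore, assay CD9 and CD63 separately.

Adopt a treatment that removes the paired signal while sparing both antigens. If none does, start by adjusting the sonication or trying a stronger detergent.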